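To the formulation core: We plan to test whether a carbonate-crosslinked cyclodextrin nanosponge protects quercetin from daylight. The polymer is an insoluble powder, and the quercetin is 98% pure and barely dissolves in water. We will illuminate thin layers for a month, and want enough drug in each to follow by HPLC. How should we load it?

Your guest has to travel through a liquid into a host that stays solid. Probably only dissolved molecules make that journey, so a solvent that favours binding can still deliver very little. Water would push quercetin towards the cavities but leave most of it undissolved, and your layers might hold too little to track.

Soaking in ethanolic drug and filtering can load about ten times more than stirring in water and freeze-drying the supernatant, although few systems have been examined. Check that your powder stays intact in absolute ethanol. Then stir it at 5 mg/mL with fully dissolved quercetin, aiming for 10 mg/mL, for 48 hours in the dark. Filter, dry for three days at 25 °C, and assay against water and 50% ethanol controls. Before illuminating the best batch, check by microscopy for unprotected surface crystals.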